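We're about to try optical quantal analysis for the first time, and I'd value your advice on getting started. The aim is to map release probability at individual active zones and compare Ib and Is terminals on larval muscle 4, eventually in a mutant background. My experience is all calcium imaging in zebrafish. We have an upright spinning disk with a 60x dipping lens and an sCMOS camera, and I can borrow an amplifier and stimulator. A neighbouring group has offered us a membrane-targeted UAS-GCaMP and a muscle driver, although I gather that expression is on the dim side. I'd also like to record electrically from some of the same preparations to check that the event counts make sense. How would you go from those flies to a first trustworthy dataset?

I'd give the offered flies one pilot session and request SynapGCaMP6f now. It concentrates the sensor postsynaptically and was built for this job, whereas dim expression can make missed events look like low release probability. Your microscope should be fine.

- Start with third instars in HL3 containing about 1.5 mM calcium and 20 mM magnesium. Cut the nerves, remove the brain and stretch the fillet enough to limit movement.
- Look for spontaneous events at 50 to 100 frames per second, with 2 by 2 binning. If they aren't clearly above noise, switch lines. I wouldn't rear them warmer to boost expression, since muscle Gal4 alone can shrink quanta and raise release, especially near 30°C. This may vary by stock, so if you keep these flies, compare their minis and quantal content with wild type, and use the same driver and temperature for mutants and controls.
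- Stimulate through a suction electrode at 0.1 to 0.2 Hz for 100 to 200 trials, imaging a short triggered burst each time. Confirm that both Ib and Is are recruited. Ib has larger boutons and stronger Dlg staining.
- Register frames, subtract the prestimulus baseline and localise each flash. Fix afterwards and stain Brp to assign events to active zones, including silent ones.
- Record with a 15 to 25 megohm sharp electrode containing 3 M KCl. Match individual flashes to minis first, then compare evoked counts in low calcium. Expect lower optical counts, since the electrode sees terminals outside your field.

Aim for eight to ten larvae with stable early and late responses before adding mutants. Recheck detection in those, because smaller quanta can masquerade as reduced release.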